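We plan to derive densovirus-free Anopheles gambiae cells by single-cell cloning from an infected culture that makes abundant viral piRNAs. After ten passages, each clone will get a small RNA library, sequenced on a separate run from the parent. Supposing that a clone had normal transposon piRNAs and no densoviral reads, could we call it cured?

Best answer: The usual concern would be reads leaking between samples, but separate runs keep the parent's reads out.

What catches my eye is that success is defined by the loss of a secondary product. Such a product can disappear either because its source has gone or because the machinery making it isn't engaged. Gene editors meet something similar when guides that work with paired single-strand cutters fail a screen using a double-strand cutter, possibly because it needs an additional cutting domain. Your additional step is host processing of viral RNA, and you might pick a clone that has lost the response and kept the virus.

You couldn't yet call it cured. Stocks of a single line can both be persistently infected while only one yields densoviral small RNAs, so the parent's profile guarantees nothing about a clone's. Mark the clone undetermined, then test its DNA by PCR and its DNase-treated RNA by RT-PCR, using two viral amplicons and a host control. Reject any confirmed positive, however empty its library.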